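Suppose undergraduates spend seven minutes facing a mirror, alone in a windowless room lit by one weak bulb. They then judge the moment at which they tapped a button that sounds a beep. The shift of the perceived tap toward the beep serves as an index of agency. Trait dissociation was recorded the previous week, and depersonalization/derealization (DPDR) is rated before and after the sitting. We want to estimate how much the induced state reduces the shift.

The customary estimate subtracts the mirror group's shift from that of a group watching nature footage, but such viewing raises DPDR too.

To see the cost, assume for simplicity that the mean shift is S = S₀ − bD, where S₀ is the undisturbed shift, D is the rise in DPDR, and b is the shift lost per unit rise. Subtracting gives

S(control) − S(mirror) = b[D(mirror) − D(control)].

We want bD(mirror), so the fraction recovered is

1 − D(control)/D(mirror).

A control producing half the mirror's rise thus hides half the effect, and an equal rise hides everything, however many people we recruit.

We therefore need D(control) near zero. Passive, solitary viewing in dim light fails this requirement at average and high trait levels. Reading appears to come closer, so have controls read a neutral factual article under the same bulb for seven minutes. Keep absorption out of D, because reading can raise it.

Linearity is only illustrative, and support for reading is preliminary. Estimate D(control) at low, average and high trait scores before interpreting a null difference.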